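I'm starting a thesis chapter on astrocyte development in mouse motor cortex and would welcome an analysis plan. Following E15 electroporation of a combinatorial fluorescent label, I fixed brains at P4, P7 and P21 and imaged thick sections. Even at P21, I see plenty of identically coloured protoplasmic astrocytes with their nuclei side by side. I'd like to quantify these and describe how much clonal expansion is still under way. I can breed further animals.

Such pairs, called doublets, appear when an astrocyte divides and last until the daughters move apart. In the first postnatal days they form often and disperse quickly. Later they form rarely, but movement has slowed too, and some apparently never separate. The result is that roughly 20% of labelled astrocytes are paired at P4, P7 and P21. Reading your P21 pairs as new divisions would greatly overstate expansion, because clones change little in size after P7.

Use EdU or Ki67 for every claim about division, and organise the chapter as follows.

1. Establish kinship. Keep colour combinations found at under 2% frequency, and require sisters to be less than 600 µm apart. Check that radius against how far your rarest combinations spread.
2. Describe the arrangement. Measure mean nuclear diameter, usually near 6 µm, and count sisters closer than this in 3D. Report 100 × cells in doublets / labelled astrocytes scored, animal by animal. Your P21 brains supply the lasting fraction.
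3. Measure dispersal. Fix new pups at P4 and P7, each having had EdU either 24 or 48 hours earlier, and record distances between EdU-positive sisters. The longer wait should yield larger gaps. At P7, expect much smaller gaps, on average less than the width of one astrocyte territory.
4. Test for cycling with Ki67. Even young doublets are sometimes negative, although this does not reveal how old they are.
5. Record depth below the pia. Recent division would put doublets in the same layers as EdU-positive pairs. You will probably find the latter mainly in superficial layers and doublets all the way down.

Treat 20% as a provisional guide that depends on your threshold. Stalling has been deduced from fixed material, and its cause is unsettled. Run these checks afresh if you move to adults, lesions or another brain region.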